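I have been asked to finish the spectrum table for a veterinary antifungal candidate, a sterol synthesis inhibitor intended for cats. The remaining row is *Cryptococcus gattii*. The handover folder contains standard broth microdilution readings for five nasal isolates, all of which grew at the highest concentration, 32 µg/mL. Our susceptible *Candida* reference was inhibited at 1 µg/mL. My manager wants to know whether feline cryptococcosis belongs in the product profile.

Before I write "inactive," I need to think about where those plates sat. Room air has roughly a hundredth of the CO2 found in tissue. In the related *C. neoformans*, tissue levels of CO2 remodel membranes and increase triazole susceptibility. My compound also acts on sterols, so air testing might undersell it. I cannot assume that *C. gattii* behaves likewise, but I can measure it.

I will split each isolate's suspension between two identical dilution plates, at 1,000 cells/mL in MOPS-buffered RPMI free of serum and Tween 80. Under breathable seals, one goes into air and one into 5% CO2, both for 72 hours at 35°C. After checking that the medium is still at pH 7 and untreated wells grew properly in each incubator, I will find the lowest concentration that prevents visible growth.

Dividing the air endpoint by the CO2 endpoint gives the shift, which I will believe if it is repeatedly fourfold or greater. Both endpoints go in the table. Potency near our reference under CO2 keeps the species in play, while failure in both incubators justifies setting it aside.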